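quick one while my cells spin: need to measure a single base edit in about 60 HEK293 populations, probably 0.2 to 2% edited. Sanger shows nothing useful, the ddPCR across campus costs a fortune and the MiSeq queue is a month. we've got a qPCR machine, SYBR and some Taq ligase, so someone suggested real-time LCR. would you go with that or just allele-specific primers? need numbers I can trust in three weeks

I'd use allele-specific qPCR. LCR needs four probes, two of them phosphorylated, and taming its background ligation could eat your three weeks.

Put the edited base at the primer's 3' end, and order a few versions with a deliberate mismatch two or three bases from that end. Aim for an 80 to 150 bp product, plus a nearby edit-independent reaction for normalisation. Use a hot-start, non-proofreading SYBR mix, 200 nM primers and 50 to 100 ng DNA, giving roughly 30 to 60 edited copies at 0.2%.

Order a synthetic edited fragment today too. In week one, run a 58 to 66°C gradient and pick conditions where unedited DNA trails an equal amount of edited target by at least 11 cycles. In week two, run triplicates with parental DNA, water and 0.1 to 5% standards spiked into parental DNA on every plate. Keep the concentrated fragment away from your setup bench. That leaves a week for repeats. Expect to resolve twofold differences, with less precision near 0.2%.

Also get a quote for outsourced Illumina amplicon sequencing, which often takes one to two weeks. Pooling 60 barcoded samples can make it affordable, and it's better if you need small differences or bystander edits. Switch to that if the primers aren't discriminating after week one.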